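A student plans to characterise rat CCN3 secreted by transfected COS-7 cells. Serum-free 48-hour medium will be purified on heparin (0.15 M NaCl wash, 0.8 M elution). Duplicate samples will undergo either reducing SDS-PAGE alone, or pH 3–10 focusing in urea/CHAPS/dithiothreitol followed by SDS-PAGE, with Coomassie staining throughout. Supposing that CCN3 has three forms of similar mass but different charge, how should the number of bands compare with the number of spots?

I start from what each separation sees. Reducing SDS-PAGE sorts mainly by size, so three forms of similar mass should run together. Focusing first separates them by charge, provided the protein stays soluble, reduced and within the gradient.

Does CCN3 meet those conditions? It is a soluble secreted protein whose isoelectric point should fall within pH 3–10, and urea with CHAPS should unfold it. It is unusually rich in cysteine, though, and dithiothreitol migrates out of the alkaline end during focusing. Reoxidation could then streak the spots. I'd expect that to blur the pattern somewhat, but merging three forms back into one spot would require very closely spaced isoelectric points. Fresh reductant at the cathode is a sensible precaution.

The method also assumes low conductivity. The 0.8 M NaCl eluate would focus badly if loaded directly, but the usual desalting or precipitation during sample preparation deals with that and concentrates it for Coomassie.

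Could host heparin-binding proteins masquerade as extra forms? Some will probably co-purify after such a mild wash. To mislead me, though, they would have to be abundant enough to stain and lie at nearly the same mass as overexpressed CCN3. Serum-free medium reduces that background, and most remaining contaminants should appear elsewhere on the gel. They wouldn't change how CCN3 itself separates.

I'd therefore expect fewer bands than spots: one CCN3 band, perhaps slightly broad, and three spots in a roughly horizontal row at the same apparent mass.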